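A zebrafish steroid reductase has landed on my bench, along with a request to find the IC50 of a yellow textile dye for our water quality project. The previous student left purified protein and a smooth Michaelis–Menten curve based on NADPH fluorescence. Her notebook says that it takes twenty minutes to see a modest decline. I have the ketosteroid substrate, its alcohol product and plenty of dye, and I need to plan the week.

A quick plate run could report negative activity at one dose and well over 100% at the next. The dye probably dims NADPH, while inhibition will flatten a decline that is barely visible already. Once a blank drops faster than its reaction, subtraction gives nonsense that dye-matched calibration can only rescale. Her curve says nothing about this, and adding protein risks bringing its concentration up to the IC50.

So I will measure the alcohol, which should start from essentially zero. First I need to confirm that it is the only product, that it separates from substrate by GC-MS, and that it accumulates linearly. Then I will incubate dye dilutions in triplicate, with substrate just below Km, alongside vehicle controls and protein-free blanks. All get cold acetonitrile after an identical interval, followed by internal standard, extraction and derivatisation.

With clean blanks and an authentic product calibration, I can calculate activity as 100 × product/control product and fit 100/[1 + ([dye]/IC50)^h], h being the slope factor.

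I am extrapolating from another enzyme and inhibitor, so I will also record fluorescence before stopping those same wells and see whether the readouts agree.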